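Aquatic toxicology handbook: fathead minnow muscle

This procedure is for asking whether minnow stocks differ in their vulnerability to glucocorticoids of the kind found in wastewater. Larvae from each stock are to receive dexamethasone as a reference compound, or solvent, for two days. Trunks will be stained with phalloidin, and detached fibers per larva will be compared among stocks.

The detail to notice is a two-day steroid exposure paired with a purely structural endpoint. In zebrafish larvae, such exposure induces atrophy genes while fibers appear intact, and a final hour at 39 °C uncovers detachment. Be prepared for similarly empty counts in directly fixed minnows.

Is heating sure to work here? No. Its extension to other species is not established, and 39 °C may kill minnows.

1. Pilot milder temperatures on solvent controls, because the challenge must leave healthy fish undamaged.
2. Assign each stock to drug and solvent, heated and unheated, to separate steroid effects from thermal injury.
3. Warm only after exposure, since earlier warming is protective in some zebrafish regimens.
4. Hold larvae awake at the chosen temperature for up to an hour. Compare swimming, as movement might contribute.
5. Fix promptly and count recoiled fibers blind, to limit bias.
6. If nothing detaches, measure atrophy genes in unheated siblings to check the drug response.

Adopt the challenge if it reveals drug-dependent detachment, and record the outcome as susceptibility under heat.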